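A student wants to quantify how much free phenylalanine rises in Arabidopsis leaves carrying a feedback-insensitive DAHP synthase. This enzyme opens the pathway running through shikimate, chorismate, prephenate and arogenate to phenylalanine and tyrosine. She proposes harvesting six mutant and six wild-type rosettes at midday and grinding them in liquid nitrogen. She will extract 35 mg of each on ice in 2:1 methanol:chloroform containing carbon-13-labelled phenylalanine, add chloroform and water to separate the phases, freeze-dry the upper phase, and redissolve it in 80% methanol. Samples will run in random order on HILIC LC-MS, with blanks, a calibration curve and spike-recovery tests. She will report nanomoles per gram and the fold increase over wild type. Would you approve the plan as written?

Most of the usual worries look covered, so let's follow the sample through. Midday harvesting controls for daily variation, freezing and cold solvent limit metabolism, and phenylalanine should enter the upper phase. Losses and ion suppression could differ between genotypes, but the labelled standard corrects for both, while random order handles drift.

What the standard cannot correct is phenylalanine made after harvest. Proteolysis seems unlikely to contribute much in cold methanol and chloroform. The pathway itself is more troubling. I know from its chemistry that arogenate is acid labile, losing carbon dioxide and water to become phenylalanine without any enzyme. Prephenate decomposes similarly, but gives phenylpyruvate, so arogenate is the direct concern.

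Would that happen here? She adds no acid, but she adds no buffer either, and leaf extract carries vacuolar acids that become concentrated during drying. Conversion is therefore plausible. It might be trivial in wild type, where I would expect little arogenate. The mutant, however, has lost control at the pathway entrance, while the downstream enzymes that consume arogenate remain subject to feedback. Arogenate could accumulate there and be counted as phenylalanine, inflating both the absolute amount and the fold increase. Blanks, calibration and phenylalanine spike recovery would all still look excellent.

I am confident about the chemistry, but unsure how large the error would be in these plants. I would keep the extract mildly alkaline, around pH 9 to 10 with a volatile base, through phase separation and redissolving, and skip the drying by injecting diluted upper phase if sensitivity permits. Before the main experiment, she should split mutant and wild-type powder between that procedure and her original one, deliberately acidifying a portion of the alkaline extract. With arogenate resolved from phenylalanine on the column, its disappearance alongside a phenylalanine gain would reveal the convertible pool. Agreement between the two extraction procedures would clear her original method.

So I would not approve it as written. I would approve the version that preserves arogenate, once that small comparison is done.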